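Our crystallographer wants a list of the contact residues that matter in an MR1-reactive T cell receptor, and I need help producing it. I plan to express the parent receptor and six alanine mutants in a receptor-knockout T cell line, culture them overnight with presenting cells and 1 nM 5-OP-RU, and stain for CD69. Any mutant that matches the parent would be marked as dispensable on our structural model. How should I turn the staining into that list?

Change the assay before marking anything dispensable. In a transduced T cell line, MR1-reactive receptors that differ about tenfold in early sensitivity can give equal CD69 after a night at one dose. Point mutants are untested in this respect, so assume that an overnight match could conceal an important contact.

1. Check surface CD3 and MR1 tetramer binding on all seven lines.
2. Titrate 5-OP-RU from 0.0001 to 1 nM. Coculture 100,000 T cells with 50,000 presenting cells in triplicate, including receptor-knockout controls.
3. Prepare duplicate plates, and read CD69 on live, single T cells at 4 and 20 hours. Use a time and subsaturating doses at which the curves separate, starting with 4 hours.
4. Run plate-bound anti-CD3 for the same time. Similar responses exclude a general signalling defect.
5. Divide each mutant's dose by the parent's dose at equal CD69 mean fluorescence intensity.

For mutants that match at both times, measure CD3ζ phosphorylation within minutes of stimulation. Give your crystallographer the dose ratios, and mark as dispensable only residues whose mutants also match there.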